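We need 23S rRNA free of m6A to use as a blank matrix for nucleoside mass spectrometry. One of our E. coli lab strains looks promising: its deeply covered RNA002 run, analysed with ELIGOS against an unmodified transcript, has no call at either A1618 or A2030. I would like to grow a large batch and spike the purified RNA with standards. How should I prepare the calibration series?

Most people would accept the two absent calls and start spiking, but this RNA could retain half or more of its normal m6A, which would bias your curve.

An absence counts only where wild type gives a signal. A1618 is ordinarily invisible in this analysis, like m4Cm1402 and the three m5C sites. A2030 is ordinarily visible despite having the same modification. Your data therefore suggest reduced RlmJ methylation and leave A1618 unknown. Not every lab finds the same pattern, so check it by running the parent identically.

Tune on the parent's known sites, starting from a minimum odds ratio of 2.5 and a maximum adjusted P of 0.00001, and inspect five flanking bases each way. See whether your strain's A2030 error rate has fallen to the transcript's level, examine rlmJ and its promoter, and test both positions by SELECT.

For the calibration itself, digest your unmodified transcript, verify that an unspiked aliquot is blank, and add standards spanning your expected sample range.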